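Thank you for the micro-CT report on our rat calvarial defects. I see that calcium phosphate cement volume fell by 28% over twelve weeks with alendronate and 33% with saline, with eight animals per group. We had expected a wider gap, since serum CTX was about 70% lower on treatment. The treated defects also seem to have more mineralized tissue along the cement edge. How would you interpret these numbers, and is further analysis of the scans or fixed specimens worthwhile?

Alendronate had little apparent effect on cement loss, but that leaves the role of osteoclasts unresolved. CTX confirms systemic drug activity, yet enough active osteoclasts may remain on the cement to resorb it. Dissolution (especially of brushite), macrophages and giant cells can also remove cement. With eight per group, five percentage points may be noise, so check the confidence interval. The extra mineralized tissue plausibly reflects new bone preserved by slower remodelling.

Further analysis is worthwhile:

- Recheck segmentation first, blinded, because bone counted as cement would understate loss. Then quantify bone in a fixed band around the cement.
- Examine undecalcified sections by backscattered electron imaging and histology to distinguish bone from reprecipitated mineral. Reserve these before decalcifying anything.
- Stain for TRAP, cathepsin K and CD68 to see which cells occupy eroding surfaces. Score attachment and pits, since inactive osteoclasts persist under alendronate.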